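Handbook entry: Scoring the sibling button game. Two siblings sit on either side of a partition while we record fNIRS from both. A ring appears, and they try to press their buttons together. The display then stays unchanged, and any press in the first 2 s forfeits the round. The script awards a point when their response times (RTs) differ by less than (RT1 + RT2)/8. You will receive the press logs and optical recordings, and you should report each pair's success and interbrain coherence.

Use the existing scoring rule. It misleads when both players can react immediately, because speeded reactions are similar enough to win without coordination. In that situation, one narrows the margin smoothly below 1.6 s and warns players that speed makes the game harder. Here, a press before 2 s forfeits the round, so racing cannot earn a point and the adjustment would alter no score.

1. Calculate both RTs in seconds from the ring's onset. The margin depends on elapsed time, so the starting point matters.
2. Count early and missing presses as losses, and list them separately. Dropping them would flatter pairs who often miss the permitted window.
3. Score the remaining rounds as wins when |RT1 − RT2| < (RT1 + RT2)/8. This matches the feedback the siblings received. Presses at 2.3 and 2.5 s, for example, have a gap of 0.2 s and a margin of 0.6 s, so they win.
4. Report RT distributions and raw gaps beside the wins. Waiting longer widens the margin, so a higher score need not mean closer timing.
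5. Rescore the logs after pairing people from different families. Real siblings should beat these artificial pairs if they are adapting to each other.
6. Summarize each run separately, because performance can change as pairs settle on a rhythm.
7. Select the coherence band from the spectrum averaged over all conditions. The task frequency depends on round length, so a band borrowed from a quicker game may miss it.
8. Subtract the artificial pairs' coherence from that of the real pairs. This reduces the contribution of seeing the same display and making the same movement.

Experience with scoring these games is mixed across labs, so check this advice against your own logs, including that early presses really were scored as losses.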